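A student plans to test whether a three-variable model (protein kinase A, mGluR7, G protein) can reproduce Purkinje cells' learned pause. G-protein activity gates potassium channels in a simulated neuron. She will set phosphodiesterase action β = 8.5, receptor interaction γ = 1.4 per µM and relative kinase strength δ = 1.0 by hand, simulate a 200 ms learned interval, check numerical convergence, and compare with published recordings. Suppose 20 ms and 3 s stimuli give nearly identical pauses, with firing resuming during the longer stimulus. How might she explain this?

Let's follow what the model cell experiences. At rest, kinase activity is in balance and the G protein is mostly off. Glutamate arrives, mGluR7 responds, and the system is pushed away from rest. G-protein activity rises, potassium channels open and firing stops. With the 20 ms stimulus, the input has gone long before the pause ends, so internal dynamics must carry the response. With the 3 s stimulus, input is still present when firing returns, so those dynamics must also end it. We can check that the spikes return because G-protein activity falls, simply by plotting the two together.

Could this be an accident of the hand-picked β, γ and δ? Other values might well give oscillations or a pause that follows the stimulus. But she is asking whether this model can produce the behaviour, and one converged parameter set establishes that. Even a narrow working range would only limit its biological plausibility, leaving the explanation of these runs intact. Nothing in the result suggests such fragility, and a small sweep would map the range.

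So we can explain the result as a triggered, self-terminating response. Both stimuli are sufficient to launch nearly the same excursion, after which feedback among kinase, receptor and G protein shuts the potassium current off and prevents another pause under continued input. The model's own kinetics, set for the 200 ms interval, determine the timing. She can overlay the three variables for both stimuli to show this, and conclude that the mechanism is sufficient for a duration-independent pause, without claiming that real Purkinje cells must use it.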